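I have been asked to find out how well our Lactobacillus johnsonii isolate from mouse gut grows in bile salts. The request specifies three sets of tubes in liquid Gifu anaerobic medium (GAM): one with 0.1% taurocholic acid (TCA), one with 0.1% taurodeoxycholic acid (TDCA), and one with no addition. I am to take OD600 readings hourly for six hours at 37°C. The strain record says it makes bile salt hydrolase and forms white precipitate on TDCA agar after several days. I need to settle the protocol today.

Will these cultures stay fluid long enough to sample? The condition I know to watch is GAM with 0.1% glycodeoxycholic acid (GDCA), which, on limited evidence, can gradually solidify and is better run at 0.05%. My only additions are TCA and TDCA, so that concern does not apply. TDCA has the same deoxycholate core as GDCA, but it remains usable at 0.1%, and I have no reason to halve it.

The precipitate in the strain record does not change my mind either. A strain can leave heavy deposits after days on agar and still be readable over a few hours in broth.

I will therefore follow the request as written. I will inoculate replicate tubes equally from one starter culture, incubate them anaerobically, and keep a sterile blank for each medium. Every hour I will mix, sample and read them. After subtracting the blanks, I will divide each treated reading by the untreated reading from the same hour and multiply by 100. I will label that as relative turbidity and plate for counts if we need to know whether cells died.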